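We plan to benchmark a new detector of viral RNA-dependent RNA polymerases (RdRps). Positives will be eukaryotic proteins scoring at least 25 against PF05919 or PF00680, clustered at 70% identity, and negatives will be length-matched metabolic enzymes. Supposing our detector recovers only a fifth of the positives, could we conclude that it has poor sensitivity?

Your answer key is itself the output of a trained model. Any misfiled examples in its training can be passed on as wrong answers, and a method that correctly rejects them then loses marks.

The alignments underlying both profiles have included reverse transcriptase (RT) relatives, which are common in cellular genomes. At your permissive threshold, RTs could make up most of the positives. Low recovery might reflect good discrimination, and tuning it away could teach your detector to call RTs viral.

You couldn't judge sensitivity yet, because even strong matches aren't established RdRps. Separate each source alignment phylogenetically, guided by proteins of known function. Where both groups occur, build RdRp and RT profiles, and admit only positives that score higher against RdRp, omitting near ties. Exclude strong RT BLAST matches and RT-like PalmScan cores, and require two further kinds of RdRp support. Add known RTs to the negatives, then run the benchmark.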